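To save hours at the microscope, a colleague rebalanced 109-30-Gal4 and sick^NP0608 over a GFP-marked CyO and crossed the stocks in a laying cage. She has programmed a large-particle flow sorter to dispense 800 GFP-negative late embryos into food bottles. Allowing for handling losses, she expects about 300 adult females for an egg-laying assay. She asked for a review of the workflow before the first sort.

The sorter can select the intended genotype, but those embryos are not expected to become adults. GFP-negative offspring carry 109-30-Gal4 over sick^NP0608. The driver is itself inserted in *sickie* (*sick*) and fails to complement that lethal allele. Her forecast should therefore be near zero. Left unsorted, the same cross would give almost entirely balancer adults, rather than one third without the balancer.

A healthy GFP-negative peak would offer no reassurance. A quarter of zygotes have this genotype whether or not they die later, and unfertilized eggs can also fall in that gate. Neither the lethal stage nor progeny counts were reported, so to learn when they die, or whether any escape, she should follow one small batch through hatching, pupation and eclosion beside heterozygous siblings.

For the egg-laying assay, she should use 109-30-Gal4 to express *sick* RNAi, held off until adulthood by temperature-sensitive Gal80. Control females need the same driver and temperatures. She should confirm that this new genotype reaches adulthood before filling cages.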